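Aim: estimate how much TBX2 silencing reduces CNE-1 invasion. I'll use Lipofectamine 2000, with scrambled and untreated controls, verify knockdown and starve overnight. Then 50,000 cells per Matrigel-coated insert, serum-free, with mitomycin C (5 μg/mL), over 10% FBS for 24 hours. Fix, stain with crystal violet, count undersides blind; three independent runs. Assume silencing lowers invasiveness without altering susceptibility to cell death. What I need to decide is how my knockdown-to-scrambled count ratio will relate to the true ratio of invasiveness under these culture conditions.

Your final count is the number of cells loaded, multiplied by the fractions that survive, cross the Matrigel and remain attached through staining, so we can check where the two arms might diverge.

Transfection and starvation will cost you some cells, but scrambled cells get the same handling, and loading 50,000 viable cells resets the starting number. Any cells that escape silencing will invade normally and pull the ratio towards one. That should be modest with strong knockdown, though it means you are measuring the effect of the knockdown achieved.

In the insert, 24 hours of mitomycin C without serum could well kill some cells. To bias the ratio, however, it must kill different proportions in the two arms, which your assumption excludes. If both lose 30%, for example, counts of 400 and 1,000 become 280 and 700, and the ratio stays at 0.4. Meanwhile, the drug largely stops division from inflating either count.

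After crossing, cells could drop into the well or wash off, but adherent CNE-1 cells should mostly stay on the membrane, and shared proportional losses also cancel. Cells left on top drop out of the count once you swab them away.

I would expect your knockdown-to-scrambled ratio to approximate the true invasiveness ratio under these conditions, with no correction for mitomycin C. A ratio of 0.4 would mean roughly 60% less invasion. Cell death may lower both counts and cost some precision, but the plan is sound as it stands.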